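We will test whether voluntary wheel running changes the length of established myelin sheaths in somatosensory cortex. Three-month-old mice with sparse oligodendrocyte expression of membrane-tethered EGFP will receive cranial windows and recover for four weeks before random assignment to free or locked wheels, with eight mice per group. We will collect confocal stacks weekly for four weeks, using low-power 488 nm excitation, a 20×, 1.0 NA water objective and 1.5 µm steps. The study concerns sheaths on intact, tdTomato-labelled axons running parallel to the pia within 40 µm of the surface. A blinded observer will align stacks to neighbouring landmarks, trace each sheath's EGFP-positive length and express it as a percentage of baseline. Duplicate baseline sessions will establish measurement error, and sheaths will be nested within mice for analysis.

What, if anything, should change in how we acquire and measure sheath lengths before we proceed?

Confocal imaging at 488 nm loses contrast quickly in cortex, but these sheaths lie within 40 µm of the surface, where a clear window and a 1.0 NA objective should be adequate. Because they run parallel to the pia, their length depends mainly on lateral resolution, so 1.5 µm steps are reasonable. I see little to gain from two-photon imaging. Weekly exposure at low power is unlikely to cause much damage, and four weeks of recovery followed by randomisation should keep surgical effects from favouring either group.

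Membrane EGFP labels connecting processes as well as sheaths, and does not itself demonstrate compaction. However, sparse expression and the tdTomato axon should make sheaths and their ends distinguishable, and the claim concerns length. The duplicate baselines will show how reliably those ends can be placed.

Oligodendrocytes are still being added at this age, and running may increase their number. Their new sheaths could shift a simple average of lengths, but cannot do so when each sheath is compared with its own baseline. A few baseline sheaths may be young and still growing, although they should be uncommon and similarly represented in both groups.

The remaining risk concerns which sheaths reach the final analysis. One that retracts completely leaves nothing to trace, so keeping only those measurable at every visit would discard the largest changes. A sheath could also vanish because the window clouds or its axon is lost. The existing images should usually separate these cases, since true sheath loss would leave an intact red axon with nearby landmarks still sharp. I expect such losses to be rare over four weeks in healthy adults, but length changes may also be small enough for a few omissions to matter.

I am fairly confident that acquisition and tracing need no change, and blinding and nesting within mice are appropriate. I recommend proceeding, with the set of sheaths fixed at baseline and every one accounted for, reporting complete losses separately from those that become unreadable.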